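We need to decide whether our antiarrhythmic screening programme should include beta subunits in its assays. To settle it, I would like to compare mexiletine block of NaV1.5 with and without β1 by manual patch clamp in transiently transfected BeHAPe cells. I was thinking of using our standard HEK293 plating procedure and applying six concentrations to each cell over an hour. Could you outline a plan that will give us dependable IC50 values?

Those curves require seals, and HEK293-style handling works against you because fresh medium and shear make BeHAPe bleb. First, harvest medium from cells kept one week after confluence (IMDM, 10% serum) and filter it at 0.22 µm. One day before patching, detach with Versene, then wash, resuspend and plate in that conditioned medium, dispersing through 10 µm mesh with only slight pipetting. Spread your concentrations across many dishes, since sealing, baseline and dosing must all fit within roughly 30 minutes in the bath. Evidence for this handling is only qualitative, so check your yield before scheduling the full series.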